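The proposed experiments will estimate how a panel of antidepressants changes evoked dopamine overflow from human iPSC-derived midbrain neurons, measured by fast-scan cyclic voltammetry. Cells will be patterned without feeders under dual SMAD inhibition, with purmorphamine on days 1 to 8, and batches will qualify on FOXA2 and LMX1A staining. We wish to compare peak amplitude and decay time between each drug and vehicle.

**Cell identity.** Qualification will also require EN1, because the proposed markers can look satisfactory after Hedgehog exposure too brief for it. Prolonging purmorphamine strongly increases day 13 EN1 positivity in at least one human line, with no accompanying change in the high FOXA2, LMX1A and OTX2 fractions. We will stain the standard harvest for all four and retain the schedule if EN1/LMX1A co-expression is high.

**Pilot.** An isolated EN1 shortage will trigger a test in our own line, regardless of FOXA2 coverage. Sister cultures will differ only in whether purmorphamine ends on day 8 or continues at 2 µM through patterning. The endpoint will be EN1/LMX1A double-positive cells per total nuclei on day 16. An improvement that spares FOXA2 and OTX2 and recurs in two additional differentiations will be adopted. Failing that, we will keep day 8 withdrawal, harvest on day 16 and retune the CHIR99021 boost if EN1 is still deficient.

**Drug effects.** Amplitude and decay time will be normalised to vehicle within each differentiation. We will lock one schedule before dosing and analyse only batches qualified on EN1/LMX1A.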